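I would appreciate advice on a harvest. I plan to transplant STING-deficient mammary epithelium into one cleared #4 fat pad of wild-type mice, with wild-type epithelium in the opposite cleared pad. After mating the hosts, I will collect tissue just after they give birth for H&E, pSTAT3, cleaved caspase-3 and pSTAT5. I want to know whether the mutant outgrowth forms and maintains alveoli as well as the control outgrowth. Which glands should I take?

Take the two grafted #4 glands and compare them within each host. Adding thoracic #3 matters when you are asking why a dam's pups grow poorly, because in whole-body STING mutants nursing foster litters, #3 involutes while #4 keeps normal markers. Your question concerns the outgrowths, and those exist only in the #4 pads. The hosts' #3 glands contain none of the tissue under test. Confirm that each graft took, process the pair together, and use the host as the replicate. Go ahead with #4 alone.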